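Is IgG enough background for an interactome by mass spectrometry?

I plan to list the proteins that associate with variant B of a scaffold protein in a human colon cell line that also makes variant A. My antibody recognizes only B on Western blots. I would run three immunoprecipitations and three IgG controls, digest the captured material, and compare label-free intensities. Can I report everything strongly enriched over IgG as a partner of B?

Best answer: Add the same pulldowns from cells that lack B but still make A. An antibody that is selective on a blot can capture the other splice variant, and partners too, with its intended target absent. IgG misses this, so those proteins would look convincingly enriched. This is known for one anti-PKM2 antibody in HeLa CHAPS lysates. It is worth checking in your system because it happens during capture, whichever instrument reads the eluate.

Process antibody and IgG pulldowns from wild-type and B-knockout lysates together, with equal protein and antibody amounts. Search the eluates for peptides unique to each variant, since shared peptides cannot separate them. Also blot inputs and eluates with an A-selective antibody, even if A seems absent from the lysate. Losing B can raise A and may exaggerate its capture.

A candidate that disappears from the knockout pulldown while remaining in that input depends on B for its recovery. Report those as partners of B, and list candidates that stay above IgG in the knockout as unresolved between the variants.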